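How can a carefully matched control conceal a discovery? Cell biologists often judge a protein's toxicity against a harmless fluorescent tag. In cells that handle proteins badly, though, the tag can kill too, and the ratio makes those fragile cells look robust.

Eye researchers model glaucoma by tying a thread tightly around a rat's eye. A sham thread laid flat can also raise pressure weeks later, probably because it tightens, so the damage from the real operation seems smaller. In each case, the control quietly imitates the treatment.

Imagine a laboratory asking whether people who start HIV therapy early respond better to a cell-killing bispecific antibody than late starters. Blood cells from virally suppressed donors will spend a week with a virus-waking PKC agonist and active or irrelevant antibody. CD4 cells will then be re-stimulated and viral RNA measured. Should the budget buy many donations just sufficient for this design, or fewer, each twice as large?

The first option leaves only a drug-treated baseline, with no way to see whether it has drifted towards the treated result. The agonist is this experiment's tag or thread. Given alone, it lowers the later RNA response in some donors, possibly by depleting or desensitizing responsive cells. The evidence is slim, but if such donors cluster in one group, that group could wrongly appear resistant to the antibody.

Choose the larger donations, and spend the extra cells on two more conditions for everyone: solvent alone and agonist alone. Before looking at the active antibody, mark donors whose RNA falls with agonist by more than replicate cultures vary. Then compare early and late starters, both overall and grouped by that mark, treating an absent benefit in marked donors as an open question.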